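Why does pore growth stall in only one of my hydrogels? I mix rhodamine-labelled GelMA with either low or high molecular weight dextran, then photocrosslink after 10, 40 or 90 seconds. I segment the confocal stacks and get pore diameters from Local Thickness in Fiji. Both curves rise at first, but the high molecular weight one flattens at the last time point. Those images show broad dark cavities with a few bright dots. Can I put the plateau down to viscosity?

Best answer: Most people would start by trying other thresholds or retraining the classifier. That will not help if the dots are real GelMA droplets, because they are already classified correctly. Local Thickness fits spheres that avoid all matrix, so a tiny droplet in the middle of a cavity roughly halves the largest sphere that fits. When only one recipe traps droplets, only its curve sags.

Look through the pore interiors in all six conditions. Run 3D connected-component labelling on the matrix, duplicate the mask, and turn pieces wholly enclosed by pore space into pore. Judge pieces at the stack edge by eye. Avoid slice-wise Fill Holes, which can erase real struts. Rerun Local Thickness for every condition, note the volume reassigned, and keep the untouched masks for porosity.

The filling step is geometrically reasonable but not well tested. Check it by drawing wall-to-wall diameters straight through the dots, and measure some dot-free stacks too, to learn the offset between methods. If the plateau disappears after correction, the droplets caused it. If it survives and the cavities fit within your stacks, viscosity is worth investigating.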